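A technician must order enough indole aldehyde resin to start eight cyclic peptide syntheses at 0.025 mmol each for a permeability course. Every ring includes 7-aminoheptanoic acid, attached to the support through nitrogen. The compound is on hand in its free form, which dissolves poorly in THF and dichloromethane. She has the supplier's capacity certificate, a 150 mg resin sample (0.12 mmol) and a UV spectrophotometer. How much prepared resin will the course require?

**1. Which preparation choice most affects the amount needed?**

The dehydrating agent does. For direct reductive amination in 3:2 acetic acid/methanol, choosing trimethyl orthoformate over plentiful 3 Å molecular sieves could roughly triple her resin requirement, however suitable it seems for acid. This factor is tentative, and she can verify it with matched small portions.

**2. How should she load her sample?**

She dissolves 20 equivalents of linker in 7.5 mL of acetic acid, then shakes it with resin, 5 mL of dry methanol and 5 g of sieves (37 °C, 18 hours). After separating out the sieves, she adds 30 equivalents of sodium cyanoborohydride in 2.5 mL of dry methanol (room temperature, 18 hours). Hydrogen and HCN hazards demand hood venting and cyanide disposal. She washes away dust, applies Fmoc and trityl protection, and dries the resin.

**3. How does she calculate the requirement?**

The certificate counts only starting aldehydes, so she measures piperidine-released Fmoc at 301 nm in a 1 cm cuvette. Loading, L, in mmol/g is absorbance × volume (mL) × dilution / (7.8 × resin mg). The course needs 0.20/L grams, recalculated for each batch she prepares.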